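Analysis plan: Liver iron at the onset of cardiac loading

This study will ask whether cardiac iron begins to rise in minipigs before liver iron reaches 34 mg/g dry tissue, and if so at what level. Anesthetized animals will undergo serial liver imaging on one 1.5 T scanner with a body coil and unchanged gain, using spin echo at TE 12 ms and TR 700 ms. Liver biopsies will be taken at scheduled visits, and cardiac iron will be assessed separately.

The calibration will be ln(biopsy iron) = a + bL, where L is mean signal in a homogeneous 10 × 10 mm liver region. Conventional muscle normalization is omitted because, on at least one comparable scanner, it degrades the fit in minipigs over this iron range at TE 12 ms and TR 300–1000 ms.

A phantom will track drift. We will substitute liver/muscle if it predicts held-out animals at least as well, or if both tissues shift together between sessions. Otherwise, we will report exp(a + bL) at the last visit before cardiac iron rises.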